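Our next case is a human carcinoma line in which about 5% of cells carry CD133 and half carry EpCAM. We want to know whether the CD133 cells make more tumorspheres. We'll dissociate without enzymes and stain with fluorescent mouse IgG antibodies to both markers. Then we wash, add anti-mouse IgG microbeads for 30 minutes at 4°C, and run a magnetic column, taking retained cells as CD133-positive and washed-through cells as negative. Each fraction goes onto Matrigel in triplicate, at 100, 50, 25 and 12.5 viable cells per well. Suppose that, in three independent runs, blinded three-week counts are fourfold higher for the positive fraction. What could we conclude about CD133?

Consider a cell that carries EpCAM but no CD133. It leaves the dish with its surface proteins intact and is coated with mouse IgG during staining. The wash removes only free antibody. During the next 30 minutes it meets beads that recognise mouse IgG regardless of its target or fluorophore, and at 4°C it internalises little of its coat. It therefore becomes magnetic, stays on the column and is counted as CD133-positive.

That happens to about half your cells. The retained fraction will contain roughly 50–55% of the input, depending on marker overlap, so only about one retained cell in ten will carry CD133. The flow-through will mostly lack both markers. EpCAM is usually abundant on positive cells, so you cannot count on those cells slipping through.

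Once on Matrigel, the typical retained cell is thus an EpCAM-positive, CD133-negative cell, which may well survive and form spheres better than its double-negative neighbour. A fourfold advantage for those cells would explain your result with no contribution from CD133. Alternatively, the CD133 minority could produce it by being roughly thirty times as efficient as all the other cells. The counts cannot separate these explanations, and each dilution and repeat carries the same ambiguity.

You could conclude that the EpCAM-enriched fraction makes more spheres, but not that CD133 cells do. Use only the CD133 antibody before the beads and column, or use directly conjugated anti-CD133 beads, and check both fractions by flow cytometry. Better still, since the cells are already fluorescently stained, sort CD133-positive and CD133-negative cells from within the EpCAM-positive gate and plate those at your planned dilutions.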